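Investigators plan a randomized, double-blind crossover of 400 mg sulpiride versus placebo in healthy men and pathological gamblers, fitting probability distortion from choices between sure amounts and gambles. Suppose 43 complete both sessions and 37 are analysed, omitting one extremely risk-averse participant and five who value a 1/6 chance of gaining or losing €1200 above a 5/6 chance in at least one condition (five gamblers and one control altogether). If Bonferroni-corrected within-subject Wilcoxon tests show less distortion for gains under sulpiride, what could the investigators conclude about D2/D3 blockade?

My first question is whether the exclusions could manufacture a drug effect. They depend on responses after dosing and fall mostly on gamblers. However, each person is their own control, and the rule removes both sessions whichever one triggered it. If the drug did nothing, that symmetric rule would favour neither condition. Valuing a 1/6 chance above a 5/6 chance of the same gain also suggests misunderstanding, making the fitted parameters hard to interpret. Losing six of 43 mainly limits whom the result describes.

Could sulpiride instead change attention or general risk appetite, which the fit mistakes for distortion? That would not cancel within a person. Yet inattentive responding would usually flatten sensitivity to probability, appearing as more distortion, and a general shift in risk appetite mainly changes the curve's elevation. Neither is a likely explanation for straighter weighting. Randomized order guards against practice effects.

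I would conclude that acute sulpiride, a selective D2/D3 antagonist, reduces probability distortion for gains in men like those analysed, supporting a role for these receptors in probability weighting. The result does not establish a difference between gains and losses, a gambler-specific effect or clinical benefit, and it does not separate presynaptic from postsynaptic blockade.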